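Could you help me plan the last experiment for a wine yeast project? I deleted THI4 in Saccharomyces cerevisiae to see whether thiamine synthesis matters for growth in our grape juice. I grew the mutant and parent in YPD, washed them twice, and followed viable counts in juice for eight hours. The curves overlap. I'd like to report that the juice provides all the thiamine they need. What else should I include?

Include a starter grown under thiamine limitation. Yeast accumulates thiamine from YPD and retains it through washing, so eight hours could pass on reserves alone. Even poor growth in YPD would not have proved those reserves inadequate for juice.

Confirm that the deletion strain needs thiamine in synthetic medium. Titrate to a level giving reduced yield with good viability, and grow both strains there and with generous thiamine. Split each starter between plain and supplemented juice, optimizing that supplement separately. Plot log2(count/starting count), using a small inoculum to allow many generations and reveal any late plateau.

Should the limited mutant alone falter, and recover with thiamine, storage probably masked its need for synthesis. If it doesn't recover, examine starvation damage, uptake or another function of the pathway. If it matches the parent throughout, THI4 is dispensable in this juice, and you can pursue the juice as the source.

I'm extrapolating this design from limited bacterial evidence, so treat the comparison between starters as your test of whether storage matters.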